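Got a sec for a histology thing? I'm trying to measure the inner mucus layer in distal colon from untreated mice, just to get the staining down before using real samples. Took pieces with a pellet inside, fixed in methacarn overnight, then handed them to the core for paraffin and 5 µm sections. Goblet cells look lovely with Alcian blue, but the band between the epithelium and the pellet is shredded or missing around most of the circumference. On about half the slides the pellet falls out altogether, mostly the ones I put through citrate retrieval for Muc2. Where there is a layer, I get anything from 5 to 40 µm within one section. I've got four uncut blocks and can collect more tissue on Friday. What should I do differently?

I suspect the core's processor started in formalin or 70% ethanol, and water damages methacarn-fixed mucus. Ask them before Friday.

1. Transfer new tissue from fresh methacarn through two 30-minute changes of dry methanol, two 20-minute changes each of absolute ethanol and xylene, then paraffin.
2. Cut with a fresh blade, minimizing soaking and flotation. Use charged slides, dry overnight and bake at 60°C for an hour to retain pellets.
3. Try Muc2 without retrieval, which often works after methacarn. Otherwise, use citrate at 80 to 90°C without boiling.
4. Take the median of at least 20 evenly spaced measurements per mouse, recording gaps separately, since even good sections vary.

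Recut one spare block this way first. If Alcian blue still shows shredding, processing is the likely culprit and you'll need fresh tissue.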